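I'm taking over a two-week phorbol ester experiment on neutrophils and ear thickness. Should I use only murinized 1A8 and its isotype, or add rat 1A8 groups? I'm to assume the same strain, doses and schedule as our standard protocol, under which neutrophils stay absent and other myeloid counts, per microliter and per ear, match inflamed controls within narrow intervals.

Any removal experiment becomes ambiguous if a neighbouring population swells, since the newcomers could replace the lost activity or add their own. Murinized 1A8 can do this to monocytes, though no one knows how. That is the reason for repeating with rat antibody and confirming that monocytes stay flat.

The ambiguity needs an actual increase, however. Our other myeloid counts include monocytes, and they are stable in both blood and skin under my exact conditions. They are absolute numbers, with intervals tight enough to exclude a material rise. Rat groups would spend mice on a weaker depletion with nothing to disentangle, so I'll use the murinized antibody and its isotype alone.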